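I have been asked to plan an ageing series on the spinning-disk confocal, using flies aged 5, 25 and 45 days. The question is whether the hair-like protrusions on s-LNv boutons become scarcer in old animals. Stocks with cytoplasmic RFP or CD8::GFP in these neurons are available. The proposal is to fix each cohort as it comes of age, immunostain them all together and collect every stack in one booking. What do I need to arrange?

I need several bookings. Many s-LNv filopodia can be missing from view after fixation and detergent staining while the main branches look fine, and a spinning disk will not change that. Similar low counts at all three ages would tell me very little.

I will take the CD8::GFP stock, as cytoplasmic RFP can miss these protrusions even alive. Each brain will go from dissection into saline and directly under the objective, unfixed and unstained. Young and old flies get the same reporter and the same minutes between forceps and first frame.

My money is on the processing as the source of the loss, though I would not bet on a particular step. Fixative without detergent is worth a first try, given how much scheduling it could save. I will follow individual terminals from live to fixed to stained and count them blind, alongside brains left in saline just as long. If those sprout extra protrusions, I will suspect my dissection.

For now, I am reserving a live session for each cohort.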